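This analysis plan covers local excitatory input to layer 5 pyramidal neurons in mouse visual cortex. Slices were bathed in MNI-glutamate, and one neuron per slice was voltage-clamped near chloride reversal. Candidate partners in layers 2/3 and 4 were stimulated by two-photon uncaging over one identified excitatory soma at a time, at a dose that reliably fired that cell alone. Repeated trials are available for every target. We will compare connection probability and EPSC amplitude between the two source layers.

An input appears in an uncaging map only if the presynaptic cell fires. With a broad one-photon flash, nearby parvalbumin (PV) interneurons are also excited, spike first and can apparently hold excitatory cells below threshold. Input is then underestimated by different amounts in different layers, which warrants silencing PV cells with halorhodopsin around each flash.

Here, two-photon stimulation reliably fires a single excitatory cell. The surrounding interneurons are not recruited ahead of it, so we will use the standard analysis without silencing or correction.

We will classify a target as connected when EPSCs follow its stimulation at a short, consistent latency more often than expected from spontaneous activity. Direct responses to glutamate on the recorded cell's dendrites will be excluded. Connection probability will be connected targets divided by tested targets, and strength will be mean EPSC amplitude per connection, including failures. Layers will be compared with distance as a covariate and with targets grouped by recorded neuron and animal. Because slicing cuts axons, the probabilities will describe connections surviving in the slice.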